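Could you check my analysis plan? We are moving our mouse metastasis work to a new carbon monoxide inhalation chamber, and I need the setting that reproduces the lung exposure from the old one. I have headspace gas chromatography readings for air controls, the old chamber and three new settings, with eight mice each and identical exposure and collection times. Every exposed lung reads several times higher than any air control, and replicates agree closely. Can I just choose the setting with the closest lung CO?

Yes, compare each new setting directly with the old chamber and take the closest match that the mice tolerate. First state how large a mismatch you can accept. Then calculate each difference in mean lung CO with its confidence interval, and check that the interval fits inside that margin. If the old value falls between two settings, interpolate and confirm with a fresh run.

Tissue CO becomes misleading when treatment adds little to the endogenous pool, which is roughly 8–9 pmol/mg. That can happen with slow-releasing prodrugs, where an effective dose may disappear into the variation between mice and has to be chosen by tumor response. Your exposed lungs all read several times above the air controls, so the background is hiding nothing. The assay resolves the exposure you want to match, and you do not need a tumor pilot to choose the setting.

Keep the delay between chamber and collection constant, since CO starts to clear in room air. Continue your usual chamber monitoring, carboxyhemoglobin measurements and welfare checks.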